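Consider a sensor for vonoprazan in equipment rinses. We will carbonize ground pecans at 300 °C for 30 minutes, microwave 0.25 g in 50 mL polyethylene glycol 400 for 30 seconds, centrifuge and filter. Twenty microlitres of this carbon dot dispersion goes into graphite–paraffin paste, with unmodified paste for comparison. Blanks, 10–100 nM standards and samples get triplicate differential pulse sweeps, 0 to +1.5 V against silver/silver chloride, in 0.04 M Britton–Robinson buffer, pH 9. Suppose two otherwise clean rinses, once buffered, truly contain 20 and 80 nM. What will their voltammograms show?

Vonoprazan carries a secondary amine, and at pH 9 an appreciable share is unprotonated and can be oxidized at carbon. We therefore expect an anodic peak whose position reflects the compound and the electrode surface, and whose height, at these low concentrations, grows approximately in proportion to the amount present.

The dots enter the paste in polyethylene glycol, so we might ask whether its oxidation could pass for the drug's. To mislead us, it would have to give a current that differs between standards and rinses, or one large enough to bury the peak. However, its ether linkages and terminal alcohols oxidize sluggishly on carbon without a suitable catalyst, so any contribution should be a broad rise toward the positive end of the sweep, where water also begins to oxidize. The same paste also reads every blank, standard and rinse. Whatever the glycol adds is thus part of the baseline we subtract, and it cannot produce a signal that tracks vonoprazan concentration. The unmodified paste shows us the combined effect of dots and glycol, but our calibration does not depend on separating the two.

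Both rinses should show a vonoprazan oxidation peak at essentially the same potential as the standards, on a similar background. After blank subtraction, the 80 nM peak will be roughly four times as tall as the 20 nM peak, and each will fall at its corresponding place on our calibration line.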